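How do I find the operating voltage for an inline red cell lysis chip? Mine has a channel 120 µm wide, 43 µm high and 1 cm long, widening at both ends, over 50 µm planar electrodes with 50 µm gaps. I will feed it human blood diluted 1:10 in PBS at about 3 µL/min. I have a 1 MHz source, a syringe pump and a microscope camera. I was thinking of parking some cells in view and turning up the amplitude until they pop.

The detail that stands out is that you would test parked cells over planar electrodes, although the chip will run with flow. Parked red cells can settle on the electrode centres and remain intact in a chip that lyses moving cells, so you might decide that it doesn't work. The evidence is only a passing observation. The probable reason is that negative dielectrophoresis pushes them away from the strong fields at the edges.

Your width matters too. Dividing flow rate by cross-section gives about 10 mm/s. At 20 Vpp, expect a channel this wide to clear only up to a few millimetres per second, and faster flow needs more voltage. Begin at 20 Vpp and 0.5 µL/min, which is about 1.6 mm/s.

1. Pump unpowered for 10 seconds and make sure that intact cells come out.
2. Turn on the field and record both widened ends together at 30 frames per second.
3. Call the run clear when moving cells are gone from the outlet but still entering the inlet. Wait up to about 20 seconds, as faster runs can be slower to clear.
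4. Follow the outlet temperature with a calibrated sensor and stay well under 55 °C, where heat by itself bursts red cells. Without cooling, that can take less than a minute.
5. Turn off the field and confirm that cells come back. Let the chip cool, then work through other voltages and speeds towards 3 µL/min.

Cells held upstream would also leave the outlet empty. If you need complete lysis, measure released haemoglobin or count effluent cells, including a flush with the power off. To test the parked approach yourself, compare 20 seconds parked and flowing, each with fresh sample at the same voltage and starting temperature.

Use the voltage that clears at 3 µL/min. If none does so without overheating, slow the pump.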